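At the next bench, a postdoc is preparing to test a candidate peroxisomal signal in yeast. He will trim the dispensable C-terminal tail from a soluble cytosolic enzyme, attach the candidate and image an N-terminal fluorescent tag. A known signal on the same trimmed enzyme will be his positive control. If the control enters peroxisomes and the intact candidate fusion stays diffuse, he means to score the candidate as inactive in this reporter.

He should run the test and score it as planned. Trimming a tail can hide a working motif when the cut removes the basic residue beside a transmembrane helix, as happens with rhodopsin in wild-type mouse rods. His enzyme is soluble, so there is no membrane helix to seat and no membrane junction to crowd the signal. The positive control shows whether the trimmed carrier can be imported. With that control in peroxisomes, he should record a diffuse candidate as inactive in this reporter and move to the next one.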